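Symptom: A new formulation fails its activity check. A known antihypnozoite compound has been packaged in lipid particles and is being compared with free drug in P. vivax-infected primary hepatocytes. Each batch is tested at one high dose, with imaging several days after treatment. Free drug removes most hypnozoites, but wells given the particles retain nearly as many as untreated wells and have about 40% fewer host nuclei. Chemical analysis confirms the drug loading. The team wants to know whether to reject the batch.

Likely cause: The dose may be harming hepatocytes enough to stop them clearing damaged parasites. Those parasites remain visible, so a working formulation can score as a failure.

Action: Hold the batch. Whenever nuclei drop by around 20% or more, retest lower even if hypnozoites have not declined. Run threefold dilutions in duplicate beside empty particles, counting parasites and nuclei throughout. Counts that fall at tolerated doses and climb as cells are lost support this explanation, which needs checking for each formulation. Judge activity only at doses that spare the monolayer.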